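Anyone testing a light-activated disinfectant coating would assume that bare plastic is a harmless blank. But roughened plastic can remove many suspended bacteria, probably by adhesion, while the coated surface removes few in darkness. Subtracting the blank understates the killing.

I also read about immune cells in collagen droplets. With equal attractant inside and outside, they can still drift outward, possibly because collagen adsorbs some and creates a gradient. Subtracting this drift understates directed movement. Both controls mimic the effect under study.

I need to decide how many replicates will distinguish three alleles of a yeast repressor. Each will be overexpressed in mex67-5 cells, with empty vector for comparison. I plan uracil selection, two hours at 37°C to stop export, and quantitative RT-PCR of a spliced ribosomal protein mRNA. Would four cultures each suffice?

My blank may be active too. Export arrest could lower the mRNA unaided, squeezing all three alleles towards the detection limit, where extra replicates would hardly help. Unlike those examples, changing what I subtract cannot fix it, because every culture loses signal.

Retained mRNA can be degraded by the nuclear exosome. Since labs disagree, I will check whether removing its nuclease Rrp6 restores my target under the block. If so, I will use mex67-5 rrp6Δ and sample empty vector from 15 to 120 minutes. I want the earliest harvest with old mRNA largely cleared and ample spliced signal remaining, and I will set the replicate number from the variance there.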